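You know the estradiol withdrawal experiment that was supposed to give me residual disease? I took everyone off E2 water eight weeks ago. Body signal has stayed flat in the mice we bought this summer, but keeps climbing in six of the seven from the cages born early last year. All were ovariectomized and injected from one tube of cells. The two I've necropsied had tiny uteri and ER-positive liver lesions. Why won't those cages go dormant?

My best bet is age. Mice over a year old can support ER+ metastases without estradiol, even after ovariectomy, so a line that stalls in young mice can keep growing in old ones without having acquired resistance. Why is unresolved, but old livers may provide inflammatory and fibrotic growth signals, or local estrogen. Tiny uteri argue against ovarian remnants or stray E2, but don't exclude estrogen within lesions.

Stain your lesions for PR and Ki67, and compare the livers with young ones for fat and fibrosis.

- High PR suggests ER is still active. Try letrozole, then fulvestrant, with weekly imaging. Slowing on letrozole implicates aromatization outside the ovaries, while responding only to fulvestrant suggests ligand-independent signaling.
- Low PR and no response suggest the niche bypasses ER, or resistant cells emerged. Regrow recovered cells in estrogen-free medium to distinguish these.

Expect continued progression in the old mice, and set humane endpoints for systemic burden. Age and source are confounded, and lines differ, so next compare young and old mice from one colony. For dependable residual disease, use young purchased mice.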